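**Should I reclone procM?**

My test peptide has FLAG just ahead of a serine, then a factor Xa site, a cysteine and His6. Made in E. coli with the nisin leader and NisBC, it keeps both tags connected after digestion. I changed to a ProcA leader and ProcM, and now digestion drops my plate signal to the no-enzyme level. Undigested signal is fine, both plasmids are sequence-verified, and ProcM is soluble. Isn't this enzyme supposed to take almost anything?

**Best answer**

The FLAG right next to your serine stands out. It is very acidic, and to ProcM it is simply more core peptide. Accepting many natural cores does not mean accepting that tag, whatever NisBC does with it, so recloning the enzyme is unlikely to help.

Change FLAG to HA, which carries much less charge, and leave the leader, ring and His6 alone. Run old and new constructs together, capturing one tag and detecting the other. For each, work out 100 × (signal with protease / signal after mock treatment).

Compare those values with your no-enzyme sample and with alanine mutants at both ring positions. Add a threonine-for-serine version, which is less prone to closing spontaneously and should keep some protection if ProcM is responsible.

This fix has little testing behind it, and it is unclear whether FLAG hinders dehydration or closure. If HA does not help, move on to a natural ProcA substrate. Check for 18 Da lost per dehydrated site, then use tandem MS to verify the ring.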